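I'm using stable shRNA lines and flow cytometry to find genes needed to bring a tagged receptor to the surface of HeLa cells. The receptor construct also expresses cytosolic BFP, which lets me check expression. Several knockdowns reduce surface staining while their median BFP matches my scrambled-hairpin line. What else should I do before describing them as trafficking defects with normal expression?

First establish that the scrambled line has normal BFP. A scrambled hairpin can silence an unintended gene and reduce expression, hiding an equal reduction in your knockdowns. Run it alongside reporter cells without a hairpin and cells carrying an unrelated control hairpin, using matched vector doses, identical cytometer settings and independent transductions. If their medians agree well within your tolerance, your expression claim holds. If scrambled alone is dim, replace it and remeasure both BFP and surface staining. If both controls are equally dim, suspect the treatment generally and keep a dose-matched baseline.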